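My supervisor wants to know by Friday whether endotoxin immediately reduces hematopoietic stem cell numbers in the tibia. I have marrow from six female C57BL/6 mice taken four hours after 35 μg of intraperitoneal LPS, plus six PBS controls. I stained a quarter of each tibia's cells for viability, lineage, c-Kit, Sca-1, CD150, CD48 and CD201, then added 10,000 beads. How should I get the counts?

Most people would replace Sca-1 with CD201, fearing that inflamed progenitors gain Sca-1. Here that manufactures a loss, because stem cells turn CD201 down within four hours. If the positive fraction halves, your count halves with every cell still there.

Instead, gate all mice on live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets. Cells per tibia equal (gated events ÷ bead events) × 10,000 ÷ 0.25. Present CD201 expression within that population as its own result. Expect steady totals, but since the supporting evidence is slim, check Sca-1 and c-Kit overlays for shifts.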